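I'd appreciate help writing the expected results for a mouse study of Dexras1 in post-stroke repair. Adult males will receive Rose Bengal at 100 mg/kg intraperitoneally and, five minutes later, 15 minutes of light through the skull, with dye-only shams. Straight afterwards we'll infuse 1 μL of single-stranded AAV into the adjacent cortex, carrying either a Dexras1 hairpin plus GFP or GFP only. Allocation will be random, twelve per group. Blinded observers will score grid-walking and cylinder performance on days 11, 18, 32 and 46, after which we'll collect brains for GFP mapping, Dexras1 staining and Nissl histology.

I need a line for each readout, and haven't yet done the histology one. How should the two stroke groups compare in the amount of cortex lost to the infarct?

Let's draw two timelines, one for the lesion and one for the virus. Illuminated Rose Bengal damages the endothelium and clots the local vessels within minutes. Most of the affected cortex dies over the following hours, and the infarct is largely established within a day or two, with only a narrow rim of salvageable tissue.

Since we inject straight afterwards, we should ask whether knockdown could protect that tissue, making a smaller injury look like better repair. Dexras1 participates in signalling downstream of NMDA receptors and nitric oxide, so early loss could plausibly be protective. But our single-stranded AAV must reach the nucleus, uncoat and become double-stranded before making the hairpin, and existing Dexras1 protein must then turn over. We would need substantial knockdown within roughly the first day, whereas we expect it over roughly one to three weeks. It arrives too late to rescue an appreciable amount of cortex.

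We can also ask whether the injections cause unequal damage. Both groups get the same needle track and volume. The GFP-only vector doesn't control for hairpin toxicity, which can kill neurons at high doses, but that would have to be severe to shift the gross lesion volume. We can check for it as neuronal thinning in the GFP-positive cortex outside the scar. Any benefit from sprouting or synaptic remodelling, meanwhile, would change how surviving cortex works without replacing the dead core.

So we expect the two stroke groups to lose about the same amount of cortex. Our line can read, "Nissl staining after day 46 is expected to show comparable cortical tissue loss in the Dexras1-knockdown and GFP-only stroke groups, with no infarct in dye-only shams." Because the lesion will have shrunk and scarred by then, we should measure surviving cortex against the opposite side. Better behavioural scores alongside similar tissue loss would support improved repair.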